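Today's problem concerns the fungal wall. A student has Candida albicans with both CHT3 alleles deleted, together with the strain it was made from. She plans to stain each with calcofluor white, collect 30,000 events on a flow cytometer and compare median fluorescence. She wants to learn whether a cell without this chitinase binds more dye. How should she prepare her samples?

Her most important choice is the medium. YPD broth leaves the mutant in chains, and four joined cells look like one cell about four times as bright. That defect is conditional. She should streak both strains on Winge agar for 24 hours, then on fresh Winge agar for 14 hours, always at 30°C, and harvest directly into PBS. Normal separation there has only been described qualitatively, so she should compare cells per particle by microscopy. Her staining result will apply to those plates, because growth conditions can also alter the wall.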